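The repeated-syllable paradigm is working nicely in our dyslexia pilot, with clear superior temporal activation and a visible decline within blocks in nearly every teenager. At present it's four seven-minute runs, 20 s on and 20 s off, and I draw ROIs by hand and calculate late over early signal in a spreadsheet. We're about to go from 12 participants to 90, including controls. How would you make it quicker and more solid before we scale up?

I'd keep the paradigm and automate the analysis, starting with the ROIs, since hand drawing is slow and invites bias. Run fMRIPrep, then use Nilearn to select each person's top 10% of responsive voxels within a superior temporal mask, measuring only in held-out runs.

Replace the ratio, which becomes unstable when early responses are small, with a GLM containing sustained, linear decline and post-block regressors. Compare groups on decline, reporting overall amplitude alongside it.

Also compare undershoots, about 6 to 10 s after blocks end. Each syllable's undershoot subtracts from later responses, so a weaker one can mimic reduced adaptation. Check whether any group difference survives adjusting for undershoot, though this can also remove real effects.

Check the script against your 12 spreadsheet results, then see whether two or three runs give similar estimates and precision. Keep all four if you want correlations with reading scores.

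Finally, freeze the pipeline, preregister motion exclusions (say, runs with over 20% of volumes above 0.5 mm), and keep the pilot out of the confirmatory test.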